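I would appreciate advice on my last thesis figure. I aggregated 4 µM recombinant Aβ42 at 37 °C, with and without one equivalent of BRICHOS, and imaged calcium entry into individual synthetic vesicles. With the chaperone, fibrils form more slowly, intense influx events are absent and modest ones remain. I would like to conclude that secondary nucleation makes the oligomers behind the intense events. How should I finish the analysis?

Leave their origin unresolved for now. Blocking fibril surfaces spares primary production, so complete loss suggests neutralisation. BRICHOS can silence primary oligomers while only partly reducing secondary ones.

Plot intense and modest events separately against fibril mass. Then run one reaction with about 2% seeds and another with an unrelated secondary-nucleation inhibitor, comparing at their respective half-times. Call a population mainly primary if it precedes fibrils, becomes scarce with seeds and withstands that inhibitor. The opposite pattern supports secondary formation. Finally, add BRICHOS to preformed aggregates to test neutralisation directly.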